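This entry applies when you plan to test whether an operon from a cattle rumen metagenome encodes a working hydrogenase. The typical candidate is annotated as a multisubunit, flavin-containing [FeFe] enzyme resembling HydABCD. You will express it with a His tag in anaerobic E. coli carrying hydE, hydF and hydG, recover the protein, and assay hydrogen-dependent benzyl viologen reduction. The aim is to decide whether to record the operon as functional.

Compare two extractions before scoring a candidate. HydABCD is about forty times less active, or worse, after B-PER lysis than after the sonication below, although it still purifies. A relative that behaved similarly could be wrongly discarded.

1. Divide one pellet in half, so that expression and maturation are identical in both samples.

2. Saturate all buffers with nitrogen, and flush both pellets, their suspensions and their extracts with argon. Unequal air exposure would confuse the comparison.

3. Suspend the first half in 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, allowing 25 mL for cells from 2.5 L. Omit nothing. Whether B-PER lysis harms HydABCD through detergent, oxidation or cofactor loss, the complete recipe is what delivers active enzyme.

4. Add lysozyme and DNase I to weaken the walls and reduce viscosity. Sonicate at 20% amplitude, cycling 5 seconds on and 5 seconds off, until 20 minutes of pulses have accumulated over 40 minutes.

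5. Lyse the second half with your intended detergent protocol. It deserves a fair test, since HydA1 and CpI tolerate BugBuster under strictly anaerobic conditions with dithionite.

6. Clear the extracts and compare benzyl viologen reduction per milligram of protein under hydrogen. Include nitrogen-saturated controls to reveal unrelated dye reduction, and empty-vector extracts to reveal host activity.

7. Check that the nickel resin tolerates dithionite, then compare buffers with and without a fresh addition. Accounts of other hydrogenases suggest that it slows the loss of activity.

8. Record the operon as functional if either extract shows hydrogen-dependent activity above the host background. Adopt sonication if the detergent extract is clearly poorer. Otherwise, continue with detergent and assay again after the column.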